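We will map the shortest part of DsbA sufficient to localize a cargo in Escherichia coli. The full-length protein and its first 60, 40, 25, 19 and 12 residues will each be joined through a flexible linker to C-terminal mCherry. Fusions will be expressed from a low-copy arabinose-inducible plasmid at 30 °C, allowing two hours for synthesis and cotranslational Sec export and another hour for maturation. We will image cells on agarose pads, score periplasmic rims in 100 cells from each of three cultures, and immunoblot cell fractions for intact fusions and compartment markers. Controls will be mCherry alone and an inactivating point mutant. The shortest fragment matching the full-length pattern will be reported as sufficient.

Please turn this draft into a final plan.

The truncations are well chosen. DsbA's signal peptide spans 19 residues, so that fragment is the likely answer, while the 12-residue fragment lacks a complete hydrophobic core and cleavage site. mCherry can mature in the periplasm, and low-copy expression at 30 °C makes overloading Sec unlikely. An uncleaved fusion stuck in the inner membrane could also give a rim, especially where the linker directly follows residue 19, but the planned fractionation should distinguish that from soluble periplasmic protein. I take the inactivating mutation to be one that disables the signal peptide, since an active-site mutant would still be exported.

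My main concern is the reporter. Standard mCherry has a methionine at position 10, preceded by a sequence that can act as a bacterial ribosome-binding site. Initiation there can produce a fluorescent protein with no DsbA attached, which stays in the cytoplasm however well the fusion is exported. On a blot, it could be hard to distinguish from the processed products of the shortest fusions. Neither control would expose it in the images, because both should be cytoplasmic anyway.

That background need not affect all constructs equally. The full-length reference carries a whole folded domain and has a different transcript, so its yield and stability may differ from those of the fragments. A fragment that exports well but accumulates less could have its rim obscured and fail to match the reference, making the required sequence look too long. I am fairly confident that internal initiation is possible with the usual coding sequence, but less sure how strong it will be here.

For the final plan, keep the constructs, induction, imaging and replication, and change mCherry's methionine 10 to leucine throughout, including the controls. Replace the pattern-matching criterion with this sentence: "The shortest fragment that gives rims and processed mCherry fusion in the soluble periplasmic fraction in all three cultures, with cytoplasmic markers and both controls remaining inside the cell, will be reported as the shortest tested fragment sufficient for export."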